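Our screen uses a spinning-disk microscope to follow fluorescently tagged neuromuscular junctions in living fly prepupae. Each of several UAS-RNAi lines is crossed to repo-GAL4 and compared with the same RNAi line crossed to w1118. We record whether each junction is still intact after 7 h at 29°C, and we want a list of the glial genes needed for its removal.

A quick hit list could include every gene tested. Each knockdown animal inherits both driver and hairpin, while its control inherits only the hairpin. The observed difference therefore combines knockdown with driver effects, and repo-GAL4 alone can stall half or more of junctions. Separating them requires repo-GAL4 × w1118 offspring in the first imaging session, particularly as the baseline under live imaging is uncertain. Then calculate excess arrest = knockdown proportion − higher control proportion. A high driver baseline caps that excess, so backcross or switch drivers before screening further.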